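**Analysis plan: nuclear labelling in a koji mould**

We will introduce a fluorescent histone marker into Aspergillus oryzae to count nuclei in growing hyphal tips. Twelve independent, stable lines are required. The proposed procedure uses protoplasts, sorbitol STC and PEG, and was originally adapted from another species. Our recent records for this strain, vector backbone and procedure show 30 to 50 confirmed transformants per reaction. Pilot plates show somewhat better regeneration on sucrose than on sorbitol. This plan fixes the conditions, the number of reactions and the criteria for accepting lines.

**Choice of conditions.** We will use the existing sorbitol procedure unchanged. In a fungus without a working protocol, an inherited sugar in the STC (sugar, Tris and calcium buffer) and PEG solution can all but prevent transformation, and sugars must then be screened together with PEG concentration. Here, the same strain and backbone already yield more transformants in one reaction than the project needs. A screen is therefore unnecessary. The sucrose pilot measured only regrowth and gives no reason to replace a productive buffer.

**Procedure and analysis.**

1. We will run three reactions with the histone construct, one with the established vector and one without DNA, all from a single protoplast batch.
2. We will accept the run if the established vector performs near its usual level and the control without DNA shows no sustained growth under selection. Otherwise, we will check the protoplasts, reagents and plates, and repeat it.
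3. For each reaction, we will calculate efficiency as selected colonies divided by micrograms of DNA, correcting for the fraction plated. We will report all three values and their mean.
4. We will pick eight well-separated colonies from each construct reaction and purify them by repeated single-spore isolation, since the conidia can contain several nuclei.
5. After six subcultures, we will test every candidate by PCR and fluorescence microscopy, with the untransformed parent as the reference.
6. A line will qualify if it carries the construct, shows nuclear fluorescence and grows like the parent. We will report the fraction qualifying and retain twelve lines drawn from all three reactions.

**Contingency.** If too few qualify, we will pick further colonies. If only the histone construct gives a low yield, we will examine its integrity and purity first.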